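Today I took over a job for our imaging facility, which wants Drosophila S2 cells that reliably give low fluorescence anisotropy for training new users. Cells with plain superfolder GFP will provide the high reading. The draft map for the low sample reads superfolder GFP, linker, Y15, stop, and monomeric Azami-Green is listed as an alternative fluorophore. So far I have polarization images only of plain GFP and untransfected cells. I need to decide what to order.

Low anisotropy arises when fluorophores sit close enough to pass excitation energy among themselves, scrambling the polarization of their emission. My sample therefore depends on Y15 actually packing them together. The draft places it at the very end of the chain, where assembly can be weak, so our two samples might read almost alike.

I will order Y15-glycine linker-GFP as my first choice and GFP-linker-Y15-HA as the backup. This preference comes from sparse mammalian evidence, so I will also order the draft and compare all three in equally bright S2 cells, with a central-proline tag mutant as a negative control.

After subtracting untransfected background from each channel, I will use r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G balances detection of the parallel and perpendicular light. About half the plain GFP value is a reasonable target, and pelleting lysates will give me an independent check.

If we switch to monomeric Azami-Green, I must not discard cells for lacking dots. Those probably depend on the cargo associating with itself, and a diffuse sample with low r would serve us well.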